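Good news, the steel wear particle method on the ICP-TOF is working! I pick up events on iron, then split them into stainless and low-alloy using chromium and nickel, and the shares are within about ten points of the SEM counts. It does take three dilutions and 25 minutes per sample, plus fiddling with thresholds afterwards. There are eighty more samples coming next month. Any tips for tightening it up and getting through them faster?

The biggest saving is to run one dilution with fixed processing rules. Ten points may already be within the SEM's counting error, which is about that large for 100 particles near an even split.

1. Use your existing runs to choose one dilution where the shares have stopped changing and coincidence is below about 5%. Rerun only samples outside that event rate range.
2. Stop at about 1,000 classifiable particles, which gives roughly three points of counting uncertainty at 95% confidence.
3. Script the thresholds using compound Poisson statistics, which SPCal supports for TOF data.
4. Classify by chromium to iron ratio, with nickel as support, since some stainless grades contain almost none. Only classify events with enough iron for stainless levels of chromium to be detectable, or small stainless particles will pass as low-alloy.
5. Sonicate consistently and remix immediately before each run, because steel settles quickly in an autosampler.
6. Run a blank and a control sample every ten samples.

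Before next month, reprocess your SEM-checked samples this way, comparing the same size range. If agreement holds, aim for under ten minutes each, keeping three dilutions for the awkward ones.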